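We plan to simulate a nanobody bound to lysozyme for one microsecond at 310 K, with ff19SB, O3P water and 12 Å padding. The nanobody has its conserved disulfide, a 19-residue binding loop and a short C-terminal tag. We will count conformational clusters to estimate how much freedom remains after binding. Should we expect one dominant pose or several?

Best answer: Your count assumes that all movement belongs to the molecule, although it also reflects how well two separately built models fit together. When the solvent model pulls on a chain more strongly than the protein model can offset, exposed stretches may lose their packing. Each step of that decay then looks like a new conformation.

The long binding loop and the tag are where I would look. You could get several clusters with a weakened interface, and wrongly infer that the nanobody stays floppy when bound.

The grounds for concern come from RNA-protein complexes, where O3P with ff19SB/OL3 can disorganize the protein within hundreds of nanoseconds, starting at long loops, termini and metal sites. Mismatched attractions are probably responsible, but that is untested, and compact complexes may survive. For two proteins, this is a reason to check, and no firm prediction.

Take your production data from fixed-charge water, with about four 500 ns replicas each of ff19SB in OPC and ff14SB in SPC/E before extending. Keep following interface contacts during the extensions, because OPC can disrupt a protein-RNA interface on that longer timescale. If you also try O3P, compare its backbone RMSD distribution with both sets. A narrow, shifted peak may be relaxation, whereas a broad one around 7 Å is a warning. View the members of every extra cluster, and exclude any that merely records fraying from your count of poses.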